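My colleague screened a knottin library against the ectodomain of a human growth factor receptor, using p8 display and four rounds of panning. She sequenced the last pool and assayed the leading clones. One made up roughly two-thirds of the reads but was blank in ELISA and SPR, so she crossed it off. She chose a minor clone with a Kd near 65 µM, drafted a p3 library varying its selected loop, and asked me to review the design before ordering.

Successive rounds of multivalent panning can enrich interactions too faint for ELISA or SPR. With the best measured hit at 65 µM, two blanks cannot establish that the dominant clone fails to bind. It might even mature further, since starting affinity need not indicate potential.

My main recommendation is to sequence the stored early pools. If that clone rose early, she should reinstate it beside her chosen hit, marked as strongly enriched but unconfirmed. The precedent is slight and a growth artifact is still possible, so it needs testing.

She should titrate its phage until there is a usable signal and add the 65 µM peptide as competitor. Blocking would suggest a common site, whereas no blocking would not rule out a different one.

She should then make individual NNK replacements at all non-cysteine positions throughout the knottin, pool them and pan for about two rounds. Calling each amino acid's input frequency F0 and its output frequency F1, she can score enrichment as (F1−F0)/(1−F0) and depletion as (F1−F0)/F0. Positions that resist change may maintain the fold or contact the receptor. Preferences in previously constant loops suggest further contacts. If a receptor-free selection gives the same recovery and preferences, she can cross the clone off again.

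The p3 order is premature, because monovalent display can lose such weak binders. She should first keep the selected loop intact and fully randomize the other loops in separate p8 libraries. About ten improved clones can then go onto p3. Those reading above twice ELISA background become templates, with useful secondary loops fully randomized and the original loop doped at 70:10:10:10, giving about 50% mutation per residue. If none is detectable, she should persist with p8 or change parent.

Last, she should measure several folded synthetic descendants by SPR, as equally bright wells can represent widely different affinities.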